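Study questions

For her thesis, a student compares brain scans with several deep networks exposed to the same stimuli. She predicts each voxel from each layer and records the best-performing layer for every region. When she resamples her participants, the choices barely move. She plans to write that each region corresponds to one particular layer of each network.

**1. What has her resampling left untested?**

It has not tested whether the answer depends on her metric. Every resample used regression, which reweights units and can discard features absent from the brain. A metric that counts those features may prefer quite different layers, just as consistently.

**2. How should she find out?**

She should add representational similarity analysis. For each layer and region, she computes one minus the Pearson correlation between patterns for all stimulus pairs, then picks the layer whose dissimilarities best match the region's by Spearman correlation. She converts both sets of choices to depth, (index − 1)/(layer count − 1). Across network-region pairs, she then compares the correlation between methods with each method's correlation between participant halves.

**3. Suppose both methods replicate well but agree weakly. What can she write?**

She should report that exact layers depend on the metric, since neither method is the established standard. She can still say that one region maps deeper than another if paired signed-rank tests across networks support this under both, and permuting weights within layers removes the ordering.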